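Removing a sample from an animal does not switch off its enzymes. In cattle blood, the white cells called neutrophils begin programmed death within hours, even under refrigeration. An evening assay of morning blood therefore understates the animal's healthy cells, and isolation should start within about three hours. In general, whatever is still being consumed after collection will be undercounted.

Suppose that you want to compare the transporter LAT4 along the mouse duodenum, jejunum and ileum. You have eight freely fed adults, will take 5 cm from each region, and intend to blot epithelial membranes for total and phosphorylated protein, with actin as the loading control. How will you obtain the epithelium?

Ask what stays active in this tissue. Where destructive enzymes can reach a target, losses continue on the bench. Match the parts:

| Part | Blood | Intestine |
|---|---|---|
| Wanted form | Living neutrophils | Full-length LAT4 |
| Process | Programmed death | Proteolysis, probably from scraping cells into digestive enzymes |
| Later form | Dying cells | Fragments |
| False conclusion | The animal has poor defences | The region has little transporter |

The remedies do not match. Neutrophils carry their own death programme, so you must hurry. The intestinal threat probably comes largely from outside the cells, where washing can reach it. Quick scraping can leave LAT4 unfit for blotting, while slower villus isolation gives usable protein and detectable phosphorylation changes.

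Use this procedure at 0–4°C with protease and phosphatase inhibitors, piloting it first because 5 cm segments may yield too little material, especially from the ileum with its short villi:

- Open each segment and gently wipe away mucus.
- Wash three times in 20 mL calcium- and magnesium-free PBS.
- Rotate for 30 minutes with 2 mM EDTA.
- Invert in fresh PBS, pellet the villi, and only then lyse them.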